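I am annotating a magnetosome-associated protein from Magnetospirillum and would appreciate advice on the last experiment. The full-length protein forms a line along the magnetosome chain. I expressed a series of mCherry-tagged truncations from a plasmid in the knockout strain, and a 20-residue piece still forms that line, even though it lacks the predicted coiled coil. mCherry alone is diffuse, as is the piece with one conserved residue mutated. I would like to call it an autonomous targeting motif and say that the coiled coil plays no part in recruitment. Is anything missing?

You still need to find out whether the piece localizes when its tag cannot pair. Despite its monomeric label, mCherry appears to self-associate weakly in bacteria. It could join two weakly binding pieces, doing the very job you propose to rule out for the coiled coil. Your controls show that the sequence is necessary, but they would look the same if pairing were necessary too. The direct evidence comes from one peptide in E. coli, with dimerization inferred, so treat this as a possibility to test.

1. Fuse the piece to superfolder GFP with lysine or arginine at position 206. Sequence the plasmid, because ordinary superfolder GFP has valine there.
2. Make two dimerizing counterparts from ordinary superfolder GFP, one with alanine at 206 and the other with tyrosine replacing asparagine 149. Keep the linker and tagged end the same. Comparing these with the monomer matters most, and the difference can be nearly all or nothing.
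3. Express all three tags alone. Also put the monomeric tag on the full-length protein to confirm that it reaches the chain unaided.
4. Check by blot that the fusions are intact and similarly abundant, since higher concentrations favor weak association.
5. For about 100 cells in each of three cultures, divide cells with signal along the chain by all fluorescent cells.

If the monomeric fusion forms the line, your motif needs no added dimerizer, although it might self-associate. If only the two dimerizing fusions do, and the free tags are diffuse, describe it as sufficient when dimerized. Then add a leucine zipper to the monomeric fusion and look for rescue, which would support that reading without proving that the native protein is a dimer. If only mCherry works, report a tag-dependent result of unknown cause.

Until then, leave the need for dimerization unresolved. Test function separately, since reaching the chain does not show that the piece works there.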